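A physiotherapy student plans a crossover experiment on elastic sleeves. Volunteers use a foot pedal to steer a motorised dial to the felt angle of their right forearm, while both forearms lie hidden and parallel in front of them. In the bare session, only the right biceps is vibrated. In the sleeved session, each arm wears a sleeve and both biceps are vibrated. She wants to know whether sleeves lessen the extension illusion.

Question 1: Would a smaller illusion show that sleeves work?

No. With parallel forearms, vibrating the other biceps itself removes about 2–3°, roughly a fifth, even though the dial reports only one arm.

Question 2: What should she change?

She should vibrate the same arms in both sessions. Rotating the left forearm outward about 90° at unchanged elevation throughout also largely removes its influence.

Question 3: How can she check this, given the sparse evidence?

She can subtract the two-arm illusion from the one-arm illusion in each posture. The difference should nearly vanish with rotation.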